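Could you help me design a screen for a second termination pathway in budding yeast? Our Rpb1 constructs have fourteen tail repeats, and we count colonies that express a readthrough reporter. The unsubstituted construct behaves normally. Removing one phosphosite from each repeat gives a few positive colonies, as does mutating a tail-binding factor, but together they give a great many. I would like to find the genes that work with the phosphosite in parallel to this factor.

Hold the screen until you know that there is a parallel pathway to find. The native tail has about twenty-six repeats, so yours adds a third mutation. Shortening can turn epistasis into strong synergy, even when the unsubstituted control is normal and the site mutant alone is unaffected by length.

Synthesize a fully substituted native-length tail and integrate it at RPB1. Measure all eight combinations of length, site and factor in replicate. If synergy persists at native length, the screen is reasonable. If that double mutant matches the stronger single, investigate a shared pathway.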